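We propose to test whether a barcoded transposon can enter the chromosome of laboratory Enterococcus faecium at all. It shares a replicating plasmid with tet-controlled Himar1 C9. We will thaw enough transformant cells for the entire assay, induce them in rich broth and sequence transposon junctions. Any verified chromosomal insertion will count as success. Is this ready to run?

Review. Retained plasmid could mimic insertion in a resistance test, but your junction sequences distinguish the two. I also considered the reliance on an off switch, since supposedly disabled systems often keep working a little. E. coli lacking a sugar-supply enzyme still responds to a colicin that needs that sugar, possibly because some receptor remains.

Similarly, C9 may act before induction, which is probably why its carriers can dwindle during passage in Chlamydia. To spoil an experiment, though, such activity must either deplete an expanding culture or confuse a question about timing or diversity. You need no expansion, and an early insertion proves mobility just as well as an induced one.

Proceed with C9 and tet control as written, and score the verified chromosomal junctions.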